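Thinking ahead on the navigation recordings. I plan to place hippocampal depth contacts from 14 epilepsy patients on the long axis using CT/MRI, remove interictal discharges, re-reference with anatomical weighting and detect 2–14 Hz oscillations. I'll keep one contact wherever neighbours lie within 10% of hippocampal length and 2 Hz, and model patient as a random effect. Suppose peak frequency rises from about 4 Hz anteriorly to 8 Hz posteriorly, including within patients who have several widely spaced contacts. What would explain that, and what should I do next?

Depth contacts record summed synaptic currents from nearby tissue, and neighbours can pick up the same source. Re-referencing reduces shared signal, while thinning similar neighbours limits double counting. Neither step favours faster rhythms posteriorly.

Because implantation sites differ between people, a pooled slope could arise if patients with faster theta happened to have more posterior contacts. That would produce no slope within individuals, however, and here the rise appears within patients too.

The best explanation is therefore a real long-axis difference in hippocampal theta frequency. Variation in intrinsic membrane properties and in septal and entorhinal inputs could produce it. It would also fit finer spatial representations posteriorly and broader ones anteriorly, although frequency alone does not establish that function.

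Next, estimate the slope and its confidence interval, and plot each patient's contacts. Compare a continuous gradient with a model of separate slow anterior and fast posterior rhythms. Then test whether frequency follows virtual movement speed more strongly at posterior contacts, which would link the anatomical pattern to navigation.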